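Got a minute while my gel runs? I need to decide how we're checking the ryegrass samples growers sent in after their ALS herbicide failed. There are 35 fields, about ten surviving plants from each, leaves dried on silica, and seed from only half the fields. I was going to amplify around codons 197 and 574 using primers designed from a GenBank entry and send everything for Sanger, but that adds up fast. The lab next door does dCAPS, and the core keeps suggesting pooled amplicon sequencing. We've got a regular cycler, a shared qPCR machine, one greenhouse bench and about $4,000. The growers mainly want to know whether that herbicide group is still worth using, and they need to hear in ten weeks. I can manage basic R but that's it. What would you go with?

I'd go with pooled amplicon sequencing for all 35 fields, and spray seedlings from those with seed. Sequencing covers everyone, but only spraying catches metabolic resistance, which is common in ryegrass.

Start the seed now, since dormancy is your main scheduling risk. Chill it moist for about a week, then grow 20 to 30 plants per field per treatment. At two to three leaves, compare untreated, label rate and a higher rate, such as three times label, with the recommended adjuvant and a known susceptible population. Score survival at three to four weeks.

For sequencing, pool equal amounts of leaf from each field's ten plants and extract once, keeping spare tissue. Cover codons 122, 205, 376 and 653 as well as 197 and 574 if you can. Ryegrass is very variable, so place primers in regions conserved across several Lolium sequences. Ask the core for their adapter tails, a few thousand reads per amplicon and a table of codon frequencies, which basic R can handle. One heterozygous plant is about 5% of a pool, so call variants above roughly 2%, with a susceptible control and a few duplicate pools.

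Get a quote first. If it exceeds about $2,500 or six weeks, Sanger sequence 197 and 574 in four or five plants per field, adding more where those are negative. I'd only use dCAPS if next door already has it working in ryegrass, since it needs an assay for each site.

Tell growers that survival in the spray test, or known resistance mutations in several plants, means they shouldn't rely on that herbicide. Trp574Leu generally rules out the whole group, while Pro197 changes mainly affect sulfonylureas, so add an imidazolinone treatment if space allows. Report fields with no mutation and no seed as unresolved, and ask for live plants to spray.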